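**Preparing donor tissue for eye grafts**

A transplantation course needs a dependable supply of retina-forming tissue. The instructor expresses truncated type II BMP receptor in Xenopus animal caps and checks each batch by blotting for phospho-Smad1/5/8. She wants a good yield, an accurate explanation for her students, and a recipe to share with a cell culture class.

For yield, add 100 µM SB431542, because blocking Activin/Nodal alongside BMP favors retina in caps. Explanation requires more care, as the receptor itself can suppress Smad2 while inhibiting BMP incompletely. Before crediting BMP alone, blot both phospho-Smads over decreasing receptor doses without SB431542, and reject any that push phospho-Smad2 below control variation. Every effective dose may fail.

Outcomes vary across laboratories, so pilot the recipe. Before exporting it beyond frog caps, compare retinal output with and without Activin/Nodal inhibition, because maintained dual blockade can repress eye-field genes in adherent human embryonic stem cells.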